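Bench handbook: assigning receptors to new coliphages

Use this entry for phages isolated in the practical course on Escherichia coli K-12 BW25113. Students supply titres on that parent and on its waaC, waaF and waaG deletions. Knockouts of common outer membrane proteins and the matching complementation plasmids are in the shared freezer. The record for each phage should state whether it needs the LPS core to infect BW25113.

Core truncations can mislead when the parent is smooth, because they also remove O-antigen and may expose a previously hidden receptor. BW25113, as a K-12 strain, already lacks O-antigen. Read its truncation series in the ordinary way.

1. Divide each mutant's titre by the parent's. The parent is already rough with a complete core, so it is the correct reference.
2. Treat a large drop as evidence of core dependence. Normal plating means that the missing sugars are not essential for infection.
3. Incubate 0.01 phage per cell for 20 minutes, pellet the cells, and calculate adsorption as 1 − (supernatant titre / cell-free control titre). Include sensitive mutants, because a sugar can help attachment without being essential.
4. Complement any resistant mutant, so that an unrelated mutation is not mistaken for the cause.
5. Plate on the protein knockouts, because a phage may need both LPS and a protein, and deep truncations can lower porin levels.
6. Enter the conclusion under BW25113, since requirements on other hosts may differ.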